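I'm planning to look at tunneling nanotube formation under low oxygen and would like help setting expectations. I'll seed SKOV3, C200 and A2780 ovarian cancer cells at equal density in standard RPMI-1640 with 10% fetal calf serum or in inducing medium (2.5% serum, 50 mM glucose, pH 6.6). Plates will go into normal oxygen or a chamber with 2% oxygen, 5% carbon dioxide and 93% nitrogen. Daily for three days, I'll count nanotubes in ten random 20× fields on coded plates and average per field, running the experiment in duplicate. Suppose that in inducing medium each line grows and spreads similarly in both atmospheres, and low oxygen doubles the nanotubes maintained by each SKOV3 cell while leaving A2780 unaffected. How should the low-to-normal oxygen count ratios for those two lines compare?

A nanotube count per field is essentially the number of cells in view multiplied by the nanotubes maintained per cell. Because nanotubes bridge neighbouring cells, it also depends on how far apart those cells sit. When you divide a line's low-oxygen count by its normal-oxygen count on the same day, anything shared by the two atmospheres cancels.

Counting per field could mislead you if low oxygen changed cell number or spacing, since a sparser plate could hide a real increase per cell. Here, though, you seed equally and each line grows and spreads similarly in both atmospheres, so the field counts should track the per-cell change. Differences between SKOV3 and A2780 in size, growth rate or baseline nanotube number also drop out, because each line is compared with itself. The low serum, high glucose and acidity are common to both sides of each ratio.

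In inducing medium, you should therefore expect a ratio of about 2 for SKOV3 and about 1 for A2780, making the SKOV3 ratio roughly twice as large. For illustration, SKOV3 might go from 6 to 12 nanotubes per field while A2780 stays near 4. Ten fields in duplicate will leave some scatter around those values, especially where counts are low. Absolute counts may shift over the three days as the cultures grow, but the same-day ratios should show this contrast once the response has developed.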